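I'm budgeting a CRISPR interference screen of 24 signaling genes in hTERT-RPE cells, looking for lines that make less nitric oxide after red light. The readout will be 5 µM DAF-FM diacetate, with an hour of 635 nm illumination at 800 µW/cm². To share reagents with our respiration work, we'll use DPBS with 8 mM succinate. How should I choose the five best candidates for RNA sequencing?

Change the buffer before choosing candidates. In succinate, light lowers this signal by roughly a fifth an hour after exposure, so a normal line could look defective. Without substrate the signal stays flat, whereas 8 mM pyruvate gives an immediate rise of about 15%. Succinate also leaves only about a sixth of the pyruvate baseline. The explanation is still open, and the drop need not mean less NO.

Run your control-guide line on one plate in 8 mM sodium pyruvate, succinate and plain DPBS. For each buffer, include illuminated and foil-covered wells, both with cells and with free DAF-FM alone. Read when the light goes off and an hour afterward. You need a cell-dependent increase larger than the raw scatter of covered replicates. If none appears, check loading and dose.

Provided pyruvate passes, screen in it and compare each line with its own covered wells, inspecting raw values as well as percentages. Sequence the five lines with the most reproducible loss of the rise, after verifying that loss with a different NO assay.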